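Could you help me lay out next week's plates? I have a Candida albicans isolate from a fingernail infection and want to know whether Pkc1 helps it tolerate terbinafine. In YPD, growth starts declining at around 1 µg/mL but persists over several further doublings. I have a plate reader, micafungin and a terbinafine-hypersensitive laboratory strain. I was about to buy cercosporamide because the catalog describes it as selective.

Buy staurosporine for this job. Cercosporamide suits fluconazole, fenpropimorph and micafungin, but with terbinafine it can make Pkc1 look irrelevant. It has even been reported to protect hypersensitive mutants. That behavior has not been widely examined, so your laboratory strain will be a useful check.

1. On Monday, dilute staurosporine alone in twofold steps covering roughly 5 to 1,000 ng/mL. Grow the nail isolate for 48 hours at 30°C.
2. On Wednesday, pick the highest dose giving about 90% of normal growth. A reference point for terbinafine work is 37.5 ng/mL, but follow your titration.
3. Set up terbinafine rows with and without that dose, starting well below 1 µg/mL. Add micafungin rows to confirm inhibitor activity, and terbinafine rows with the hypersensitive strain to detect rescue.
4. On Friday, read OD600, remove the blank, and scale each row to its own antifungal-free well. Find the first concentration leaving 20% growth or less.

A downward shift implicates Pkc1, though only genetics can exclude staurosporine's other targets. If you see rescue, disregard any negative and change inhibitors.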